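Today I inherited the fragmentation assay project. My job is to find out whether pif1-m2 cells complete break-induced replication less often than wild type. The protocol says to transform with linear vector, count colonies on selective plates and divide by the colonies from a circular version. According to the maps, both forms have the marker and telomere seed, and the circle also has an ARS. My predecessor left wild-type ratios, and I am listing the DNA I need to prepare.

That seed in the circle worries me. Needing no repair does not guarantee transformation, and pif1-m2 may give no colonies with it, which would tell me nothing about break-induced replication. Only one vector is known to behave this way, so I will pilot ours.

I will also prepare a seed-free CEN/ARS plasmid with the matching marker and use it as my denominator. Each competent batch gets equal amounts of it or linear vector, and I will correct for fractions plated before dividing. I must redo wild type too, because the inherited ratios are on another plasmid's scale.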